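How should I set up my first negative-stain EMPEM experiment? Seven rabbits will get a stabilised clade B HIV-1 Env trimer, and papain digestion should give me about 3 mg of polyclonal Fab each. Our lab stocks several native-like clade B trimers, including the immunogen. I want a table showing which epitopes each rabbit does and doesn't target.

The "doesn't" is the demanding part, because you will be inferring what a mixture lacks from what sticks to a probe. Rare binders can go unseen, probably because plentiful ones dominate the picture.

If you reach only for the immunogen, your table may have false blanks, even though all the elicited Env antibodies ought to recognise it. Conserved gp41 sites are particularly liable to be blank on the matched trimer yet occupied on a relative.

So use two probes for all seven rabbits. Pick a stable stock trimer that they never received and that their sera bind in ELISA. In separate tubes, give 15 µg of it and 15 µg of immunogen 0.5–1 mg Fab each, leave overnight, and run size exclusion. Fill in the table from both maps, as the relative can miss gp120 responses, and label each row a minimum repertoire.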